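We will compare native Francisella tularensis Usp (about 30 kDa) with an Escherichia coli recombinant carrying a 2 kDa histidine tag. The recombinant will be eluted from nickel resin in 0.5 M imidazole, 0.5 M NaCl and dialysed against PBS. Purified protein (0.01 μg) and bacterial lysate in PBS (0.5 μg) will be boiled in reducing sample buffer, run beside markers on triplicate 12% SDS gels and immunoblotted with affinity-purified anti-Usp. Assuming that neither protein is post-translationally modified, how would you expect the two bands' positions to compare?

We can start with the masses: about 30 kDa for native Usp and 32 kDa for the recombinant. Boiling in SDS with reductant should unfold both and separate oligomers, leaving chain length as the main difference.

Could the lanes differ in some other way that matters? Half-molar salt and imidazole could distort migration, but dialysis removes that excess and puts both samples in PBS. The lysate contains fifty times more total protein, yet 0.5 μg is far below the roughly tens of micrograms that overload a lane. Neither difference should shift a band appreciably.

Then we have the tag itself. Histidine tags can make proteins run somewhat differently from their calculated mass, and this would not cancel, since only one protein carries it. However, the anomaly usually slows migration, which would widen our gap. To erase the gap, it would have to speed the protein by the tag's entire contribution, which is unlikely. Any unusual SDS binding by the shared Usp sequence should affect both bands similarly.

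Finally, a mass difference of about 7% falls in a well-resolved region of a 12% gel. As a rough estimate, it gives 1–2 mm on a minigel, visible between adjacent lanes with sharp bands.

We therefore expect the recombinant band to sit slightly above the native band, at about 32 kDa versus 30 kDa, with the small offset explained by the tag.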